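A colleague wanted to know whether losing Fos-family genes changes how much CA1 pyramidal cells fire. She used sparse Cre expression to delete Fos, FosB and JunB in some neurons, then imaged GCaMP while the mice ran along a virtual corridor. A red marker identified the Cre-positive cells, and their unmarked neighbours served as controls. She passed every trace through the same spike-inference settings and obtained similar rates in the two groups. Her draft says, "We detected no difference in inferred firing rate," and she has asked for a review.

The analysis is appropriate, and the sentence can stand.

Using one set of inference settings assumes that a spike produces the same fluorescence in both groups. That assumption becomes doubtful when CA1 cells are sorted by a Fos activity reporter. In slices, Fos-induced pyramidal cells give smaller calcium transients per action potential than non-induced cells, although their kinetics and intrinsic electrophysiology are similar. Shared settings then probably undercount the induced cells' spikes, and matching rates would hint at more firing, or differently patterned firing, in those cells. Such a comparison calls for measuring the signal per spike with simultaneous patching and imaging.

Here, however, the groups are defined by gene deletion. The red marker shows which cells received Cre, and it does not report Fos induction. Cells lacking Fos, FosB and JunB have a calcium signal per spike similar to that of wild-type cells, so she can finish in the usual way.

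1. Apply the same cell selection, background subtraction and ΔF/F calculation to both groups.
2. Keep the shared inference settings, without rescaling either group.
3. Compare knockout cells with controls from the same fields and running periods, so that imaging conditions and behaviour match.
4. Report transient rate, amplitude, duration and integral separately, since event counts can miss a change in the events themselves.
5. Calculate the group difference within each mouse, and give its mean and confidence interval across mice.

The interval deserves the most attention, because it tells readers how large a difference could have gone undetected. She should add it to her sentence and keep the word "inferred", as in any imaging paper. She needs no Fos-specific calibration and no warning that the marked cells may be firing more than they appear to.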